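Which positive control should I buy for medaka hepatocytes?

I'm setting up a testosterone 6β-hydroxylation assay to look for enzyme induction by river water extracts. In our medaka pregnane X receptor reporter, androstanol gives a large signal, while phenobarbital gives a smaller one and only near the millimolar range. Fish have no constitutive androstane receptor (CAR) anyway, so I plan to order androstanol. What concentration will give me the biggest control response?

Try both before choosing. Reporter curves suggest where to dose but can misrank maximal induction. Even without CAR, zebrafish hepatocytes reach roughly twice the 6β-hydroxylation with millimolar phenobarbital as with androstanol, reversing the reporter order. That evidence is thin, and medaka need their own check. Bracket each reporter midpoint in 48-hour hepatocyte exposures, running phenobarbital up to about 3 mM, and pick the highest enzyme plateau that leaves cells healthy. If androstanol disappoints, your hepatocytes might be metabolizing it. That is unproven, so see whether replenishing it helps.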